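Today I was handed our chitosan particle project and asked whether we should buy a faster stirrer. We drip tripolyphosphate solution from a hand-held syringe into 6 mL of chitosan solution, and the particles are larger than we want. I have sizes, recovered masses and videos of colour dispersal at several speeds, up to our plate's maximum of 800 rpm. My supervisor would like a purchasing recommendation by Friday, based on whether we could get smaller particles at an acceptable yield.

The purchase depends on whether we have exhausted the mixing this plate can provide, and on whether quicker mixing improves the particles. Extrapolating the videos against rpm settles neither, because a hand-held syringe leaves the drop's fall uncontrolled.

That could outweigh anything I buy. At this scale, twice the speed may divide mixing time by three to five, while a few centimetres of fall may divide it by five to eight, provided the stirring is strong enough. Those figures are thinly supported and may not carry over to viscous chitosan, so I need to check.

First, and most importantly, I will clamp the syringe and test all nine pairings of 0, 1.5 and 3 cm above the liquid with 200, 400 and 800 rpm. Testing height only at the lowest speed could wrongly dismiss it.

Next, I will stand our vessel in a backlit, flat-walled water bath and fill it with an acidified methyl red and thymol blue solution of similar viscosity to ours. I will record one drop of equivalent base at 240 frames per second, making at least four runs per pairing.

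From one fixed image region, I will extract the standard deviation of normalised green intensity frame by frame. My endpoint is 95% of the way to the mixed value, taken as the mean of the final ten frames. Settings that differ by less than their scatter stay unranked.

Finally, I will prepare particles at slow, intermediate and fast mixing settings, keeping the needle and flow rate fixed, and measure size, polydispersity and yield. This also tests whether single-drop timings are useful for a whole addition.

If a raised syringe meets our targets, we need only a clamp. If size is still improving at our fastest setting and yield holds up, I will borrow a faster plate before recommending one.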